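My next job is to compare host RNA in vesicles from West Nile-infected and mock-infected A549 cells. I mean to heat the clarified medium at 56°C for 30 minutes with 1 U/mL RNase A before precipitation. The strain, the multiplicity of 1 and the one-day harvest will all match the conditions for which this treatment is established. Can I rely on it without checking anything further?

Yes, I can rely on this treatment to make pellet viral RNA undetectable by endpoint RT-PCR under these conditions. I can also expect intact-looking vesicles, exosome markers and host miRNA and mRNA that can be sequenced. I have no need to redevelop the method or extend the heating to an hour, which has no known advantage.

What matters most is that the enzyme is present during heating. Heat by itself removes detectable infectivity while leaving some viral RNA, so an absence of plaques says too little about my pellet.

Two routine tests still belong to the procedure. A plaque assay must confirm inactivation before I relax containment, and each preparation needs a negative viral RNA assay before I accept it.

I cannot assume that all the original cargo survives, because nobody knows how much does. My mocks will get identical handling, but a loss common to both groups would be invisible. I will use the treatment as planned, run those two tests, and report differences in the RNA recovered from treated vesicles.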